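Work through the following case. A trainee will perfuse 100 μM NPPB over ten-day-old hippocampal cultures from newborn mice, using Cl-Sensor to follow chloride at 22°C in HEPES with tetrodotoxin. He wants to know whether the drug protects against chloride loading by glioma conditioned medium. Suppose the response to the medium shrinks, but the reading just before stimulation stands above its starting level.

NPPB raises the resting signal in such cultures even as it reduces evoked responses.

**1. Why can't he dismiss the higher reading because a channel is blocked?**

Other routes can still carry chloride. NPPB might drive entry through them by depolarizing the cell, or might slow extrusion. A smaller response therefore does not establish a smaller total load.

**2. Which experiment should come next?**

He should repeat the treatment in 8 mM chloride, recording at least 4 minutes of matched vehicle and then 3–4 minutes of NPPB alone. The bath contains 147.5 mM sodium gluconate and 2.8 mM potassium gluconate instead of NaCl and KCl, plus the usual 2 mM each of calcium and magnesium chloride. A surviving rise would need pH and optical checks.

**3. What should he expect and report?**

He should expect the rise largely to disappear, although only a few cells, without pH recordings, underpin that prediction. On seeing this, he should report that NPPB reduces the evoked response while probably increasing resting chloride.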